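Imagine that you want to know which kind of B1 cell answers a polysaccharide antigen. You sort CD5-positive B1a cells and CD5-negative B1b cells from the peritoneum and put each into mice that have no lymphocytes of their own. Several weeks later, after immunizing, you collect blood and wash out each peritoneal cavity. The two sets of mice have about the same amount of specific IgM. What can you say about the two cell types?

You can say little until you count them. Animals given B1a cells may now carry B1b cells too, so comparing groups, even per total B cell, can erase a true difference. In every mouse, multiply live lavage cells by each subset's fraction of live cells. Then plot specific IgM against each number separately. If antibody rises with B1b numbers within both groups, and total B1 numbers explain it less well, suspect the CD5-negative cells. The evidence here is slim and reports conflict, so look for that mixing in your own animals.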